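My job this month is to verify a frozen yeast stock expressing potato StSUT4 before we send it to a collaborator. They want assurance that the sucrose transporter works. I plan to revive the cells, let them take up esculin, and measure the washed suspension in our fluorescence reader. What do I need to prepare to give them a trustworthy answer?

I could wrongly condemn this stock with the customary 1 mM esculin, where active StSUT4 can look just like empty vector. A bright SUT1 control would not protect me from that mistake. I will therefore prepare 8 mM at pH 5, with an empty-vector strain treated identically and duplicate wells containing 20 mM sucrose. Since findings are mixed across labs, I will compare 1 and 8 mM once myself. I will base the verification on the lowest concentration where the signal beats empty vector and sucrose cuts it down.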